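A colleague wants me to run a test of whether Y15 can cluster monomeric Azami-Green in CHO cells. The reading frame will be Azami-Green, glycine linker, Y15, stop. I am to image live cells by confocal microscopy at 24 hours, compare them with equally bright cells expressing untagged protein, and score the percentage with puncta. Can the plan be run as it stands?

The obvious worry is that overexpression alone could make spots, but the equally bright untagged cells cover that.

What bothers me is that a negative answer would rest on one placement of a small tag and on one kind of evidence. A peptide can be active in one part of a fusion and sluggish in another. Molecules can also associate in groups far below the resolution of a microscope. Failure and success may therefore produce the same picture.

Both possibilities are open here. Y15 comes last, where it assembles weakly on sfGFP. With the cause unknown and the evidence confined to that cargo, I can only suspect the same for ours. Moreover, tagged monomeric Azami-Green stays diffuse even when it clusters, apparently because puncta need a cargo that oligomerizes. I would probably score almost nothing and wrongly report that Y15 cannot cluster this protein.

So I'll change both the construct and the readout. My first choice is start, Y15, short glycine linker, Azami-Green, stop. I'll compare it at matched expression with the proposed version, and with that version extended by HA after Y15.

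For each, I'll subtract untransfected-cell background from both polarization channels and calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), using the parallel and perpendicular intensities and the detector correction G. Diffuse cells with r below the untagged value would suggest tiny clusters, which I'll check by pelleting lysates. If r is unchanged, I'll look to tag position and expression first.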